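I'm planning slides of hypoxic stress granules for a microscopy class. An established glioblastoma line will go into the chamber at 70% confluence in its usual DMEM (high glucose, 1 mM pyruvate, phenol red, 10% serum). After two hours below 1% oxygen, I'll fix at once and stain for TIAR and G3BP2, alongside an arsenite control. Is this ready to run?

Look at what accompanies the cells into the chamber. Everything in a maintenance recipe becomes part of the treatment, and a component that is helpful from day to day can mute the very reaction you want to display.

Here that component is sodium pyruvate, which can stop glioblastoma cells from making granules under acute hypoxia. Its antioxidant activity may be why. Your class could end up searching almost empty cytoplasm, and a beautiful arsenite slide would give no warning, since it checks the staining without showing that the medium allows a hypoxic response.

Add one step before you run it. About an hour ahead, rinse all the coverslips, normoxic ones included, into pyruvate-free, high-glucose DMEM with glutamine and your 10% serum. Draw off half just before gassing, flush for ten minutes, and reflush halfway through the two hours. That short exposure can give granules in most cells, but stain a trial pair before making the whole class set.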